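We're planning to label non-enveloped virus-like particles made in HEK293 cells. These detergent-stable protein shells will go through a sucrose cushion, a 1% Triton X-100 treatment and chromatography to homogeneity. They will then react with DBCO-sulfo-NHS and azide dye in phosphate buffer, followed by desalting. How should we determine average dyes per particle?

The usual calculation assigns all the dye to the shells, and any total runs high if it includes another contributor. Manganese disappearing from a hydroponic tank, for instance, overstates plant uptake because much ends up elsewhere. With enveloped Gag particles, the extra contributor is co-purified vesicles, which can carry almost all the label.

For that to affect you, vesicles would have to survive purification. Triton dissolves their membranes, and your chromatography removes the remains, leaving shells as the material to be labelled.

Use the ordinary method. Read the desalted sample against dye standards, subtract the routine control without DBCO, and divide dye molecules per millilitre by particles per millilitre.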